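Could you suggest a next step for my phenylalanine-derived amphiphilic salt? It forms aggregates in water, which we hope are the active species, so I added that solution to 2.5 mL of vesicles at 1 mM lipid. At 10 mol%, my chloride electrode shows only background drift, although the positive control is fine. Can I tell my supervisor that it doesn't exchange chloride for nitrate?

Try it from DMSO first, because delivery in water can hide this kind of compound's activity. Make 5 mM in neat DMSO your standard stock. Add 50 µL directly while stirring, then try 100 µL on a fresh sample, provided equal-volume DMSO blanks show little leakage.

Alongside those runs, give the same vesicle batch the same doses from water and 95:5 water/ethanol. Labs get mixed outcomes, and the ethanol mixture can equal DMSO in pH-gradient assays. We don't know why, so your own comparison matters. Tell your supervisor the stock solvent and concentration behind each result.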